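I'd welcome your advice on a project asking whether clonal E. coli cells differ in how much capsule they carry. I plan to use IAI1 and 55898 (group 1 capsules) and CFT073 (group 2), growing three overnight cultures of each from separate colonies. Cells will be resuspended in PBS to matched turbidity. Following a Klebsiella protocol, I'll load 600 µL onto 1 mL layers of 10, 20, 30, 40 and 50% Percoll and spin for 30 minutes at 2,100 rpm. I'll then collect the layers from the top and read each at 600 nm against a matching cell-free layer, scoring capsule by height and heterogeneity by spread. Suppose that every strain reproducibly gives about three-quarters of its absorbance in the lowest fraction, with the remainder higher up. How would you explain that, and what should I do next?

Consider a cell leaving an overnight culture. It is small and in stationary phase, with a body density of roughly 1.08–1.10 g/mL. A short wait in PBS should change its capsule little, although vigorous washing can remove loosely attached material. Once spinning, it sinks until it meets liquid as dense as itself or the run ends.

The densest layer it encounters, 50% Percoll, is only about 1.06–1.07 g/mL. To stop above that, it needs enough hydrated capsule moving with it to offset a substantial part of its excess density. The voluminous capsules of many Klebsiella can do this, but the generally thinner coats of E. coli may well not. Cells with no capsule, a little or several times as much could then all reach the bottom. The same result across three strains and two capsule groups fits this limit of range well.

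A cell found higher up need not be more buoyant, either. At an assumed force of roughly 900 g, a micron-sized cell travels a few centimetres in 30 minutes, comparable to the column height, and it slows in the denser, more viscous layers. Small cells may still be in transit when the rotor stops, and others may be carried between fractions during pipetting. Together these effects could plausibly supply a quarter of the absorbance, and would do so reproducibly.

The likeliest explanation is therefore that most cells are too dense for this gradient, with a trailing remainder. The profile establishes neither uniform capsules nor a heavily encapsulated 25% subpopulation. The next step is to run isogenic capsule-deficient mutants alongside the parents on a denser isotonic gradient, roughly 50–90% Percoll, spinning until the bands stop moving. A matching tail in the mutants would show that it is unrelated to capsule, while genuinely buoyant cells should return to the same height when rerun. If parents and mutants still overlap, density is the wrong readout, and capsule should be measured cell by cell with specific antibody staining or a labelled capsule-binding phage protein.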